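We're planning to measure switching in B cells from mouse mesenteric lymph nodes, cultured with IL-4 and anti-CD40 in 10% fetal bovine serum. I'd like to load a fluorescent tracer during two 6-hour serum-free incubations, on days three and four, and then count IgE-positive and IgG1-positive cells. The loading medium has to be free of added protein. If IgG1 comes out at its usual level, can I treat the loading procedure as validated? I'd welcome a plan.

The IgE-positive fraction can fall while IgG1 stays essentially normal. This happens when mouse splenic B cells, grown with your stimuli in 15% fetal bovine serum, spend two 6-hour periods without serum and so lose its glucocorticoid activity. IgG1 therefore cannot validate your procedure. Your tissue and serum concentration differ from those in which the effect is known, so test your own cultures.

Divide one batch of stimulated cells. Take half through the planned serum-free incubations and half through identical washes and incubations with serum, keeping the stimuli equal and omitting tracer. Return both to growth medium each time, and compare their final IgE-positive percentages. If repeats consistently come out lower without serum, your assay is affected.

In that event, try 100 ng/mL corticosterone or dexamethasone during each incubation, and check recovery against the serum half. Either restores IgE switching in splenic cultures. So does 2% B-27, but its albumin rules it out for you. Start with the paired test, and let IgE decide whether all your loading wells get steroid.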